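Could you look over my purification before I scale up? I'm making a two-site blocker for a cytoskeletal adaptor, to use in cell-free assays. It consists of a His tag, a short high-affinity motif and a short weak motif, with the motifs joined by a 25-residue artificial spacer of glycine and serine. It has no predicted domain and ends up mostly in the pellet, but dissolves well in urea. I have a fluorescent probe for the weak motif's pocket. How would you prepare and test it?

Most people would purify it on nickel resin in urea and then dialyze, and that is what I recommend.

I would hesitate if the motifs were separated by a natural stretch of protein. Such stretches may hold local structure that positions both motifs and fails to recover after denaturation, while the anchor keeps binding. Your glycine and serine spacer is truly flexible, so it has no such arrangement to lose. You don't need to develop a native purification.

1. Dissolve the pellet in fresh 8 M urea, clarify it and purify on nickel resin. Avoid warming, which promotes carbamylation.

2. Dialyze thoroughly into assay buffer, spin out any precipitate, and check concentration and intact mass.

3. Measure overall affinity in solution, alongside a version lacking the weak motif.

4. Determine your probe's dissociation constant with the current adaptor batch, then titrate the blocker against it.

Take those results at face value. If intact, soluble blocker competes poorly, look at spacer length or the weak motif's affinity. If it competes well, scale up.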